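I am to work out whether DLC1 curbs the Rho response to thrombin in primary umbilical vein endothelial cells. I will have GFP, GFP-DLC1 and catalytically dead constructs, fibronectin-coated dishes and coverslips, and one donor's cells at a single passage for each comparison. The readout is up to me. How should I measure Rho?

Donor variation is the obvious concern, but each comparison stays within one donor.

What gives me pause is that I am studying a protein associated with one face of the cell. If I measure the whole object, its untouched bulk will drown out events at that face. Thawed cartilage microtissues come to mind: their outer cells can die while overall viability looks good, because most cells lie inside. My equivalent of that outer layer is the basal membrane. With a lysate, I could miss the inhibition and call DLC1 inactive.

In endothelium, DLC1 can abolish the basal response to thrombin without bringing total RhoA-GTP down, so I will watch that membrane directly. I will cotransfect dT-2xrGBD, which relocates to the cells' own active Rho, and use total internal reflection fluorescence (TIRF) with focus lock. I need frames 10 seconds apart, covering 3 minutes before thrombin and 12 after. I will subtract background, divide by each cell's resting signal, and compare DLC1 with both controls at 2 minutes, over at least three independent experiments.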